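# A phospho-site antibody can still detect an autophosphorylating kinase that lacks the target site

An antibody used to report one phosphorylation site on a recombinant kinase can give a band even when that site cannot be phosphorylated. The polyclonal phospho-HIPK2 (Tyr361) antibody, used to report activation-loop Tyr321 in the related kinase DYRK1A, still detects DYRK1A-Y321F expressed in *E. coli*. This mutant has phenylalanine, which cannot accept a phosphate, in place of the target tyrosine.

The usual comparison of wild type with a kinase-dead mutant misses this problem. A kinase-dead protein loses autophosphorylation at every site, so the band disappears whether the antibody binds the intended residue or another autophosphorylated one. A clean negative lane therefore shows that the signal depends on kinase activity, without identifying the residue. Replication, epitope similarity and published use do not close that gap.

The antibody probably binds other autophosphorylated tyrosines. However, the mutation itself might create the off-site signal by redirecting phosphorylation, in which case the wild-type band could still come almost entirely from Tyr321. The off-site share in wild type is unknown, so do not subtract the mutant signal to estimate phosphorylation at the target site.

Before naming a residue, blot equal amounts of wild-type, kinase-dead and target tyrosine-to-phenylalanine protein side by side, all from your own expression system. If the site mutant gives signal above the kinase-dead background, treat the antibody as not site-specific. Loss of signal supports specificity only if that mutant still autophosphorylates elsewhere, because changing an activation-loop tyrosine can itself weaken the kinase.

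This off-site signal is known for antibody PA5-13045 at 1:500 on immunoblots of truncated rat DYRK1A expressed in bacteria at 37 °C. Whether it extends to full-length DYRK1A, other kinases or antibodies, cell-free translation or mammalian cells isn't established, so specificity should not be assumed there either.

The usual two-lane comparison remains a workable way to ask whether a bacterially expressed kinase has folded into an active form, because that question does not depend on which tyrosine is detected. By default, keep the antibody for that purpose, and report a band present in wild type but absent in kinase-dead protein as "tyrosine autophosphorylation", without assigning it to a residue.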